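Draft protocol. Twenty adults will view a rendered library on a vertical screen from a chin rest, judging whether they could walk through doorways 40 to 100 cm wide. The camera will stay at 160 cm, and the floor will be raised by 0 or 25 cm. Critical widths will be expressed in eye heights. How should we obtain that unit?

Comments. Your unit is meant to describe the observer's experience, which the stimulus settings don't guarantee. If a perceived reference moves less than a calculated one, dividing by the calculated one overcorrects.

Here, 135 cm could overstate the experienced drop, inflating the ratio and suggesting that scaling fails. For unknown reasons, perceived eye level can lie far from the vanishing point and climb with the floor, so measure it for everyone in both scenes.

1. After the judgments, repeat each scene with unchanged posture and a 90 cm doorway.
2. Average eight settings of a line to eye level, half starting high and half low.
3. Calculate H = hD/d, where h runs on screen from that scene's doorway base to the mean setting, D is simulated doorway distance and d is screen distance.
4. Report critical width over H alongside the geometric ratio.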